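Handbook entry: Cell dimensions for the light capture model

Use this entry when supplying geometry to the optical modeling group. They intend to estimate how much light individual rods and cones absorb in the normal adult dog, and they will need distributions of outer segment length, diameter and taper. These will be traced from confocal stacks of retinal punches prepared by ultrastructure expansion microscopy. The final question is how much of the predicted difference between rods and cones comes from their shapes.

1. Immerse the eyecup in 4% paraformaldehyde (PFA) for 3 hours, followed by 2% PFA for 24 hours. The 15-minute mouse schedule yields severely damaged, irregularly swollen dog outer segments after expansion, and the model would turn those distortions into false absorption estimates.
2. Wait until both baths are finished before taking 5 mm punches and peeling off the retina. Whether the injury occurs at dissection or in the gel is unsettled, and this sequence addresses both.
3. Choose unfrozen tissue. Cryosections from long-fixed eyes are usable, but carry mild outer segment damage that would enter the geometry.
4. Embed and expand normally, denaturing at 95°C for 90 minutes. Enlargement remains near fourfold. Divide traced distances by each gel's measured factor to recover the tissue scale.
5. Inspect the outer segments themselves with rhodopsin and cone arrestin staining. Connecting cilium and basal body widths stay normal even in damaged preparations, so they cannot certify a sample.
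6. Send the modelers dimensions only from eyes that completed step 1 before peeling.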